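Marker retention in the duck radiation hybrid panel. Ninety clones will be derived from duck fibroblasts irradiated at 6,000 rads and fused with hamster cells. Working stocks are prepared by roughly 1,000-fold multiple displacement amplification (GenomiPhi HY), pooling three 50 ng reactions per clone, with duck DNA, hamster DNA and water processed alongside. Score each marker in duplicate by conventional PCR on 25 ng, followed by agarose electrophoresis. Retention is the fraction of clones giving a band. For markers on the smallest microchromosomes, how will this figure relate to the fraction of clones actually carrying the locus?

It will probably underestimate the true fraction, perhaps severely. The smallest avian microchromosomes are very GC-rich, and multiple displacement amplification tends to copy such DNA poorly, so over a 1,000-fold amplification these loci fall well behind the hamster background. They may also start scarce, since only some cells in a clone may retain a fragment. A carrier can therefore give no visible band. Pooling three reactions and scoring in duplicate reduce random dropout, but every replicate shares this bias. The duck control starts with more target and may stay positive. Measure the shortfall by typing some clones from unamplified DNA, and use that material for these markers if the results disagree.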